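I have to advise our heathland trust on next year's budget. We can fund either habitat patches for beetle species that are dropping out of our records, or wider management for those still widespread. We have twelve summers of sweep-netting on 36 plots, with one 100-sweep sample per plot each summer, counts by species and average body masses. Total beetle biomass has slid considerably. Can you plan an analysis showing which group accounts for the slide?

Base your advice on how far each component departs from a same-summer baseline, made by randomly halving every catch. Nets miss scarce beetles, so raw losses exaggerate the case for habitat patches. Reshuffling pooled summers with their totals fixed misleads too, because a decline shared by all species reappears in the shuffles and gets discounted as noise.

1. For a catch of N beetles, draw k from Poisson(N/2), repeating until both halves would contain beetles. Allocate k at random, without replacement, to A and the others to B.

2. Partition A against B, then the reverse, and label both lag zero. Loss is minus the mass of species exclusive to the first, gain is the mass of those exclusive to the second, and shared species take the remaining change.

3. Partition across summers using these very halves, pairing A with A and B with B. This matters because full catches overlook fewer species. Express everything per half-catch.

4. Start from each of the first six summers, retaining lags with at least two year pairs. Try other starting windows too.

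5. Model each component against lag, zero included, with random effects for plot, starting year and comparison year. Apply sign(x)√|x| if residuals have heavy tails.

6. Fit 1,000 random subsets in which no plot-year recurs. Give the median and the 2.5th and 97.5th percentiles.

7. Check that the trend survives removing lag zero, and removing species found in under 10%, then 30%, of plots. Graph the baseline and coverage (about 1 − singletons/N) by year to spot shifting noise.

Losses that deepen beyond the baseline without matching gains point to the species dropping out. An increasingly negative shared component points to those still present.

Tell the trust that "lost" may mean too scarce to net, and that halving cannot capture weather effects on catches. It may also understate noise for clustered beetles, which some duplicate sweeps would reveal.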